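Summing a crawling worm's body angles is meant to reveal whether neural activity accompanies a change in bending. But bending includes both undulation and turning, and one tends to rise as the other falls, so the sum may barely move.

Similarly, diet mostly alters early deaths in worms kept at 25°C. A test covering the whole lifespan can miss this, because later deaths dilute the difference. Both summaries blend parts that behave differently.

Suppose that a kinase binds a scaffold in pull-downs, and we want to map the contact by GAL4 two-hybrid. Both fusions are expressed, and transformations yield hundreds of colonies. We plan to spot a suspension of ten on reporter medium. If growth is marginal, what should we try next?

The spot is another blend, and would understate a response confined to a few members. Here colonies replace bending modes or ages at death. A real interaction can activate reporters in only 5–20% of them, so we might abandon a usable pair. Unlike the worm records, however, our sample may lack the responding part entirely. At 5%, the chance of this is 0.95¹⁰, or 60%.

We therefore need more colonies as well as separate scores. Patch 50–100 individually per pair, and equal numbers of both empty-vector controls, onto reporter and plasmid-selection plates. After three to five days, count the fraction of viable colonies that grow and turn blue. Accept an excess over controls that recurs in an independent transformation, even if most patches fail.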